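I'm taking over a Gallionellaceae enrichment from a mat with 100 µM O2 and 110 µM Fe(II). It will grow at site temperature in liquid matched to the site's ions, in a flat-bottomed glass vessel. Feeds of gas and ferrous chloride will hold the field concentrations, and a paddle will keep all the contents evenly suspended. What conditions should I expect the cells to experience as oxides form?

Cells making heavy particles in liquid make me ask where they will end up, since sinking can take them far from the conditions intended. That is probably the weakness of still tubes with a flat FeS plug, where oxides carry cells onto a surface with next to no oxygen.

For that to happen, though, the particles must settle, and their resting place must differ chemically from the liquid above. My paddle prevents settling, and with iron supplied in solution there is no FeS floor. The water around the flocs should therefore stay near 100 µM O2 and 110 µM Fe(II). I'll run the vessel as planned.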